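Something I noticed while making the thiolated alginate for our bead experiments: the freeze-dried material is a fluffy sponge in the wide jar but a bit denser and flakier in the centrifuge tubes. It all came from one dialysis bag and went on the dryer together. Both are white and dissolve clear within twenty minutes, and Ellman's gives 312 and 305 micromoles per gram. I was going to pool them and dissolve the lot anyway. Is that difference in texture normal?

Yes, that's normal. Freeze-dried texture follows the ice crystals, and a wide jar and a narrow tube freeze differently because of their shape and fill depth. Your Ellman's values differ by only about 2%, within ordinary assay scatter, and both portions dissolve clear, so pool them as planned.

Make up the solution shortly before forming the beads, since thiols oxidize faster once dissolved.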